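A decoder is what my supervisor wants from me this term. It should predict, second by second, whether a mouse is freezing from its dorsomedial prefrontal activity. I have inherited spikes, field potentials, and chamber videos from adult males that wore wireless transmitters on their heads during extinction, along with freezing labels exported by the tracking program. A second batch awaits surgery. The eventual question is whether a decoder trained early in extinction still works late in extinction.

These labels are generated whenever video motion drops below a threshold. A mouse resting its transmitter on the floor or wall would qualify, so my decoder could learn rest and appear to change across extinction. Relabeling by eye won't settle it, because a propped mouse may also be freezing.

Before training anything, I'll look for lowered noses and tilted heads. Since the size of this bias is unknown, I'll also film habituated, unconditioned mice from the side, with and without transmitters, for full sessions. Propping, or extra immobility beyond daily variation, means lighter or supported hardware and another pilot before the next surgeries.

If posture is normal and doubtful bouts are rare, I'll report them and train with them labeled each way. If they are common, these recordings cannot support a freezing decoder. I'll compare tone activity with baseline and get the behavior from unequipped mice on the same protocol.

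I can't substitute prefrontal 4 Hz episodes as labels, because using prefrontal signals to define the freezing they supposedly predict would be circular.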